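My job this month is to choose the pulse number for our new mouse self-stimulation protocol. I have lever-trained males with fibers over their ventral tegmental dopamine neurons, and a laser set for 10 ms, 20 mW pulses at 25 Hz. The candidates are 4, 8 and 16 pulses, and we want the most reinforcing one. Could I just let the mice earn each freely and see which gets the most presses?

That would probably give me a tie. These trains sustain similar pressing when the lever re-arms instantly, but a 1 s lockout from train offset lowers pressing for the shorter ones while 16 holds up.

Labs get differing results, so once pressing is stable I'll counterbalance 4 and 16 pulses at 0 and 1 s within mice, looking for a widening gap in press rates outside stimulation. I'll also try ratios averaging 5–10 presses, which distinguish frequencies in rats but aren't established for duration. I'll start near 1 s, tune it from the pilot, and pick the train that best sustains pressing.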